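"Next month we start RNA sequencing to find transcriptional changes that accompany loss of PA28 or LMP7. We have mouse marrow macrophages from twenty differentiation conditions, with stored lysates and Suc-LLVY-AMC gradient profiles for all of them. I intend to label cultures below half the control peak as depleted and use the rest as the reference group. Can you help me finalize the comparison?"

Build the groups from protein measurements, or the expression analysis will inherit wrong labels. Your cutoff could put PA28-depleted cultures in the reference group, because their peaks may hardly move. LMP7-depleted cultures could land on either side, as reported effects range from a decrease through no change to an increase. Meanwhile, cultures with inhibited or scarce cores could be labeled depleted.

First, blot all twenty conditions for PA28β and LMP7, normalize to loading, and enter the two abundances as separate variables. PA28β is a useful marker, though it may not reveal isolated PA28α loss or defective docking.

Next, run replicate wild-type and knockout controls for each protein using your gradient procedure. The conflict between laboratories remains unexplained and the PA28 finding has little replication, so check both yourself. Express summed peak activity relative to wild type, and let the observed spread determine whether any cutoff is useful.

Finally, check core α-subunits in the shortlisted cultures. Flag those with clear drops in both PA28 and activity, since a second defect could confound their transcriptomes.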